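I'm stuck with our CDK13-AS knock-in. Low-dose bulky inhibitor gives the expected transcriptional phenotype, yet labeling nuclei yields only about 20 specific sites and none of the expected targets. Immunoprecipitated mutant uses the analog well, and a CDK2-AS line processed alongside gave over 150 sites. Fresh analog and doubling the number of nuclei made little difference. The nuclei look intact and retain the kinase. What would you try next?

I'd next express extra tagged CDK13-AS in your knock-in line. Your controls clear the analog and capture chemistry, but a knock-in that responds to inhibitor can still label too weakly, and doubling nuclei leaves the kinase-to-substrate ratio unchanged. Confirm increased expression and cyclin K co-immunoprecipitation. Kinase level may not be the limit, so check for stronger specific labeling by blot before repeating mass spectrometry.

Otherwise, consider three possibilities:

1. Targets may already be phosphorylated. Try inhibiting cells for 30 to 60 minutes so phosphatases can vacate them, wash three times and label immediately.
2. Substrate encounters may require transcription, which stalls without nucleotides. Add about 0.5 mM each of GTP, CTP and UTP with 100 µM ATP, keeping ATP low because it competes.
3. Targets may be labeled but missed. Much of the Pol II CTD lacks tryptic sites (search its noncanonical repeats), RS domains digest into tiny fragments, and cysteine-containing peptides stay on the beads. Solubilize chromatin with Benzonase before clearing, and try a second protease.

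To distinguish these, run a small blot comparing pretreatment, nucleotides, both and neither, with parental controls. Also immunoprecipitate Pol II after PNBM treatment and probe for thiophosphate ester. Mutant-specific signal under your original conditions points to peptide recovery or detection.

If nothing helps, add purified CDK13-AS with cyclin K to dephosphorylated nuclear extract, inhibiting the phosphatase first. That sacrifices native context, and overexpression can also label nonphysiological targets, so cross-check hits, including your existing 20, against phosphoproteomics after 15 to 30 minutes of inhibition in the original knock-in. CDK12 can mask responses, so also try THZ531, which inhibits both.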